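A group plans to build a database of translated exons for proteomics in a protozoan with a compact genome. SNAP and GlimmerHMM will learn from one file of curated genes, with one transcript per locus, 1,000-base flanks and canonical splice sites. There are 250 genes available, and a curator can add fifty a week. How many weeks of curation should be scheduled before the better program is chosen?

The schedule assumes that one preparation of the data serves two different programs. Unlike candidates seldom peak under the same conditions, so a common setting can hide the ability of one. Chemists meet this when they compare light-driven catalysts in a DMSO-rich solvent, which dissolves an iridium complex but hastens the decomposition of its rival, deazaflavin.

The flank corresponds to the solvent, although only measurement can say which program suffers. On the thin evidence available it is SNAP, for unknown reasons. With 1,000 genes, expect it to lose up to ten points of exon sensitivity and specificity relative to 250-base flanks, while GlimmerHMM changes little. Fifteen weeks of curation could leave SNAP where a shorter export would put it today.

Because flank length can count for as much as quadrupling the genes, schedule its tuning first, separately for each program. Set aside tuning genes and a test chromosome. Train both programs with 250, 500 and 1,000 bases, and keep the export that gives each its best exon scores. Then book curation in five-week blocks, repeating the comparison after each, since SNAP's penalty can grow with the training set.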